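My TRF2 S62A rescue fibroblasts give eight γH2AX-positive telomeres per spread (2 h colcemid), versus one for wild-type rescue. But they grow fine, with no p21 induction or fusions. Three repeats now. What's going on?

My best bet is that the foci form during the colcemid treatment. Mitotic arrest deprotects even normal telomeres through Aurora B, activating ATM without causing fusions. That usually takes about four hours, but Ser62 substitutions appear to shorten the lag while leaving interphase protection intact. Your 2 h count therefore need not reflect inherited damage, and an ordinary brief mitosis may do little harm.

To check, score 53BP1 or γH2AX at telomeres in about 50 untreated interphase nuclei per line, in three replicates. Include control cells and knockdown plus vector, since a negative only counts if knockdown raises foci and wild type suppresses them. Compare mutant with wild-type rescue within each assay. Normal interphase counts alongside your 2 h excess indicate accelerated mitotic deprotection. An interphase excess suggests a standing defect, with enough TRF2 retained to block fusion.

For timing, compare the lines after 0, 0.5, 2 and 6 h of colcemid, using shake-off for the untreated sample and scoring about 30 spreads each, blind. If there is a gap without colcemid, score G2 cells, as unstaged nuclei can hide a late-G2 defect.

If the fibroblasts carry SV40 large T or E6/E7, normal growth and flat p21 tell you little. If they are primary or hTERT-only, give 10 µM nutlin-3 overnight, or 5 Gy with harvest at 4 to 6 h, and confirm that p21 rises.

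Either pattern could also reflect too little TRF2, which three repeats of the same lines would not exclude. Compare protein levels, telomeric tag intensity and residual endogenous TRF2. If S62A is low, rederive the lines at matched expression. If abundance matches but telomeric signal is weak, suspect binding or retention, and confirm by telomere ChIP.

If the effect depends on arrest, try about 40 nM hesperadin during colcemid, checking that cells stay mitotic. Add S62D or S62E too, but expect that they may resemble S62A, which could just mean the residue tolerates neither change. If timing remains unclear, wash out the colcemid and look for telomeric 53BP1 and p21 in individual daughters, as a blot can miss a small arrested fraction.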